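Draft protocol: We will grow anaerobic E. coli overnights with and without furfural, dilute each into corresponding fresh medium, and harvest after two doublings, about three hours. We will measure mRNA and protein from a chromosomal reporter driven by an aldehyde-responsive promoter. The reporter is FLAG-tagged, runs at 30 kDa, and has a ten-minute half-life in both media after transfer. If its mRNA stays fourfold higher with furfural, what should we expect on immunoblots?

Comments: Harvesting so soon after transfer raises the question of what the cells bring with them. Earlier conditions can persist into a test, as when warm-reared worms, possibly acclimated, fail to form certain stress granules on heating. With stable bacterial proteins, an untreated overnight can induce the treatment's targets more strongly than the treated one does, probably leaving the control enough protein to mask induction.

That requires the protein to survive until harvest. Three hours is eighteen half-lives for this reporter, so essentially none of the overnight supply will remain. Expect roughly fourfold more protein if translation is unchanged.

1. Inoculate and harvest as drafted.
2. Quantify RNA and protein from the same cultures.
3. Compare their ratios directly, and pursue a reproducible gap as possible post-transcriptional regulation.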